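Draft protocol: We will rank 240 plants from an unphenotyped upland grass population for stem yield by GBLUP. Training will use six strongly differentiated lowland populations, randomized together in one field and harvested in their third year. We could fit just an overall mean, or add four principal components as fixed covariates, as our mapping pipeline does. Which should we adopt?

Comments: Confounding of ancestry with site is no concern, since the populations share a randomized field.

However, slopes fitted in some groups would be applied to a group outside them. Fixed slopes aren't shrunk, so one estimated along an axis with little training variation may be wildly wrong elsewhere. That is probably why these covariates, though often harmless, occasionally ruin a ranking.

If upland plants spread along an axis on which lowland plants barely differ, a noisy slope could reshuffle them, and you would select poorer parents. Random cross-validation would probably show a tie, because it keeps every lowland population in training. Findings vary between labs, so take the mean-only model as a default to be tested:

1. Remove design effects, retaining population differences.
2. Fit the intercept alone, with relationships spanning upland and lowland plants.
3. Withhold each lowland population entirely, and score both models within it.
4. Compare mean and worst losses, adding the components only if they consistently help.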